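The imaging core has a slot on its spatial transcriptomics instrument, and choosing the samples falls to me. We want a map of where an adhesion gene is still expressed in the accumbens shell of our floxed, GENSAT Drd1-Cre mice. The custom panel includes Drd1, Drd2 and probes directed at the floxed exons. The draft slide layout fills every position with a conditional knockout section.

I need to make room for two more genotypes. Cre-negative sections will show normal D2 expression, which I can't assume survives: this driver can deplete the message in most shell D2 cells. Germline-null sections will define background, which can reach around a fifth of cells with deletion-directed hybridization probes. Neither figure is established for our gene or platform. Within each cell class, I'll subtract the null's positive fraction from both other genotypes, then divide conditional by Cre-negative. I'll label D2 cells as spared only if their ratio is near one.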